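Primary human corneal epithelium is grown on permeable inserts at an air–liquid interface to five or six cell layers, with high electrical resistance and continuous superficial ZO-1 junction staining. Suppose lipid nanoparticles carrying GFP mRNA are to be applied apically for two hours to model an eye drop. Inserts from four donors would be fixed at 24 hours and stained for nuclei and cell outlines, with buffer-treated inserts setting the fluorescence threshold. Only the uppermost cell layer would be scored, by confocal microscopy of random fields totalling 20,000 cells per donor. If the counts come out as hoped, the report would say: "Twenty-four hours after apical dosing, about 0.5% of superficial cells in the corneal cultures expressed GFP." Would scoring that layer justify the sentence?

The mRNA starts on the apical surface, where it can be washed away, degraded or trapped in endosomes. Those losses lower expression, but they belong to the result. Could particles bypass the top layer and transfect deeper cells? High resistance and continuous ZO-1 argue against that, and the sentence only describes superficial cells anyway.

Once a cell makes GFP, it has to remain there to be counted. Superficial corneal cells shed, so some transfected cells could leave and expose undosed cells beneath. That would matter if I were claiming the fraction ever transfected. But the claim concerns the surface at 24 hours, which is the population being fixed. GFP matures within hours and ordinarily persists for a day or so, so the timing also suits the reporter.

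Next the protein has to be assigned to the right cell. Superficial cells are very flat, and signal from below could bleed into them. Confocal sectioning with nuclei and outlines limits that, and a substantial error would require expression mainly beneath a sealed layer that received the dose. Autofluorescence could mimic rare positives, but buffer-treated inserts set the threshold against that same tissue background. Very faint expression could fall below it, which is the ordinary detection limit implied by calling a cell positive.

Then I need enough events. At 0.5%, 20,000 cells gives about 100 positives per donor, with a counting error near 10%, or 0.05 percentage points. Patchy delivery would widen that, but the fields are random, there are four donors, and even doubling the error leaves "about 0.5%" reasonable.

The layer scored, the time sampled and the precision all match what the sentence says. If the counts come out as hoped, scoring the uppermost layer justifies it, and I would report it as written.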